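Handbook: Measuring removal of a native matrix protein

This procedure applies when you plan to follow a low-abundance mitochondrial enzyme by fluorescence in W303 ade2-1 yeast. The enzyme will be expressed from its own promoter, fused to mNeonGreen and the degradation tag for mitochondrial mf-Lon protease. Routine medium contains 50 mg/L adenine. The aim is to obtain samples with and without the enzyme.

1. Divide high-adenine cultures, with and without protease, between 50 and 2 mg/L adenine at matched glucose. Overexpressed, tagged mitochondrial GFP visibly declines in this strain only in low adenine, but a scarce enzyme could vanish earlier.
2. After about four hours, compare with the corresponding protease-free culture, which reveals loss in either medium.
3. If neither shows loss, test the GFP reporter, genotype, tag and protease expression to locate the fault.
4. If both do, high adenine isn't protective, so use protease-free and protease-only controls.
5. If only low adenine does, collect samples before and after that shift.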